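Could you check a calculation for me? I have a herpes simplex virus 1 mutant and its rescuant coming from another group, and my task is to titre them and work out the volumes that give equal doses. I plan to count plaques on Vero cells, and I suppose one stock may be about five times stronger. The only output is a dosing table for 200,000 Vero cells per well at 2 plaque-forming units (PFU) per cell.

An ordinary plaque assay is all this needs. A mutant and its supplied rescuant can carry different mutations away from the target, which matters when someone attributes a phenotype to the edit. That claim needs matching whole genomes or confirmation from independent mutants. Your table only says how much infectious virus each tube holds, and each titre is valid whichever mutations account for it.

1. Thaw an aliquot of each stock and prepare tenfold serial dilutions.
2. Plate equal volumes in duplicate on the same batch of cells, using the same overlay and incubation time.
3. Count wells with roughly 20 to 100 distinct plaques.
4. Calculate PFU per mL as the mean count divided by the product of the dilution, expressed as a fraction, and the plated volume in mL.
5. Divide the required 400,000 PFU by each titre to get mL per well, diluting first if that volume is too small to pipette accurately.

Go ahead and build the table from those titres, with no genome comparison.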